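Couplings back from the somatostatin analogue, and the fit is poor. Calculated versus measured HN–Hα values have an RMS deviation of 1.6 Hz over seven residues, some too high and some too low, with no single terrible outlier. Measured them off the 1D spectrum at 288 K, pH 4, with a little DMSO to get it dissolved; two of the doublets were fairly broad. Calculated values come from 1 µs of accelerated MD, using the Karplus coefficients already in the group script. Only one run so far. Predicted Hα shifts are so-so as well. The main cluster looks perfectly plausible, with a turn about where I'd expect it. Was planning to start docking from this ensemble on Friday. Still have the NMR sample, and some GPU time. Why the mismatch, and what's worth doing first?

My first suspect is the ensemble weighting. Accelerated MD distorts populations, so raw frame averages are biased, while exponential reweighting can leave a handful of frames dominating. A single microsecond may also be unconverged. The mediocre Hα shifts point the same way, though shift predictors are rough for cyclic peptides and unusual residues.

Check the analysis today. Calculate J for each frame before averaging, and reweight each residue's phi distribution, preferably by second-order cumulant expansion. Compare the two halves of the run, since differences approaching 1 Hz indicate a sampling problem. Use the actual H-N-Cα-Hα dihedral, because a script that assumes phi minus 60° will be wrong for any D-residues. Try a second Karplus set too, although that usually changes values by only around 0.5 Hz.

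Meanwhile, start three or more runs from different conformers, including different disulfide geometries if there is a bridge. I'd use REST2 if you have it set up, or otherwise Gaussian accelerated MD, which reweights more reliably.

The broad doublets are the next suspect, since overlapping components make the apparent splitting too small. Recalculate the RMS without them, then fit their lineshapes or remeasure at 298 K. They are unlikely to explain errors in both directions. While you have the sample, collect a ROESY with 200 to 300 ms mixing and amide temperature coefficients to test that turn. A few percent DMSO should matter little.

Agreement within about 1 Hz is respectable. If independent, properly weighted runs agree with each other but still miss, try another force field or time-averaged NMR restraints. You can still dock on Friday, using several distinct conformers compatible with the ROEs and treating their populations as unknown.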